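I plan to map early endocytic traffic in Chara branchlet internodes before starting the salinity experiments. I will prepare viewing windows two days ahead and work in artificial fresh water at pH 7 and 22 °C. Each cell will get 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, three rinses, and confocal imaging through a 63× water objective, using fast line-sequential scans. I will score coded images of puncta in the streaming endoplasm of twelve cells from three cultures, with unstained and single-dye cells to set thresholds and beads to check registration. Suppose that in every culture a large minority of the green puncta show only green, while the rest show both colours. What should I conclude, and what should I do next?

A vesicle that takes in external fluid must also take in plasma membrane, so I would expect young endosomes to carry both dyes. Green-only puncta in all three cultures need an explanation. Streaming is unlikely to separate the colours during fast line-sequential scans, and would leave a red partner nearby. The beads cover registration, while unstained and single-dye cells cover autofluorescence and bleed-through. Two days of recovery makes an acute wound response at the windows unlikely too.

If there really is an endocytic route that excludes FM4-64, these images could show it only if the green arrived in vesicles and the red had a fair chance to label their source membrane. I haven't established either. Alexa hydrazide is nominally impermeant, but it is a small anion applied at 2 mM. A little entering the cytoplasm, perhaps through the nodes, could be concentrated into existing compartments by anion transporters. That would look like uptake and would appear in my green-only control as well.

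The red side worries me at least as much. FM4-64 is a cationic amphiphile that must cross a negatively charged wall, and I am mixing it with a two-hundredfold excess of an anionic dye. Wall binding or association between the dyes could delay its arrival, so that ordinary vesicles formed early in the ten minutes contain green but too little red to score. Thresholds from cells given FM4-64 alone wouldn't correct for that. I can't yet say which explanation is right.

For now I'll treat the double-labelled puncta as probable endosomes and leave the green-only ones unassigned. Before any salinity work, I'll preload cells with FM4-64 alone until the plasma membrane signal plateaus, then give the usual mixed pulse, scoring them blind beside standard-protocol cells from the same cultures. If the green-only class largely disappears, I'll attribute it to incomplete labelling and keep the preload. If it persists, its route of entry remains unproven, and it stays off my endocytic map.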